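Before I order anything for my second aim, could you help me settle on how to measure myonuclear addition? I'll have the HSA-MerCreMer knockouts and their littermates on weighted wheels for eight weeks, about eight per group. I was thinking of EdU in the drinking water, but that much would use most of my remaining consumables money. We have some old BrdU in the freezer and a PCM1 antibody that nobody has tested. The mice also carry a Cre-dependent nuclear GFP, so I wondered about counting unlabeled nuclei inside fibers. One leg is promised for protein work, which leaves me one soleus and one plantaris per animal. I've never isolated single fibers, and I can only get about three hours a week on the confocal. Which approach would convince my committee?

I'd make PCM1 counts on cross sections your main measure and skip the EdU. Myonuclei per fiber directly measures net addition, costs little, and works on a widefield microscope.

Freeze each soleus and plantaris at resting length in cooled isopentane and cut 8 µm midbelly sections. Stain for PCM1, dystrophin and DAPI, counting PCM1-positive nuclei whose centers lie inside the dystrophin border. Score at least 200 fibers per muscle, blinded, across three well-spaced sections, and treat the mouse as your n. Test the antibody now on spare muscle at about 1:250 to 1:1,000. If it fails, dystrophin and DAPI alone are an accepted method.

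Add the BrdU as independent evidence of fusion. Give 0.8 mg/mL in drinking water throughout running, protected from light and replaced every two to three days. First check the old stock by dosing a spare mouse for a few days and staining its small intestine. Acid retrieval can damage other epitopes, so stain for dystrophin and postfix beforehand. If BrdU proves unworkable, EdU for just the first two or three weeks is a cheaper fallback, though it misses later proliferation.

I wouldn't rely on GFP-negative nuclei. Incomplete recombination looks identical to addition, and even 10% unlabeled at baseline could rival your effect. Any Cre-negative littermates would also have no GFP for comparison.

Your committee will probably ask about baseline, so include sedentary mice of both genotypes if at all possible. Log distance, since knockouts that run less may add fewer nuclei for that reason alone. Give everyone tamoxifen with at least a two-week washout and none during running, when HSA may also drive deletion in differentiating satellite cell progeny. Evidence for this is mixed, so check your line for GFP in myogenin-positive cells outside fibers in a spare knockout after a week of running. Added nuclei will bring intact alleles, so also check fibers for re-expression at harvest.

They may also ask for single fibers, because changes in nuclear length can bias section counts. Settle that before harvest. If they insist, fix a lengthwise strip of plantaris in 4% paraformaldehyde for 48 hours, dissociate it in 40% NaOH for about two hours, and count nuclei per millimeter in 15 to 20 fibers. Save your confocal hours for those.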